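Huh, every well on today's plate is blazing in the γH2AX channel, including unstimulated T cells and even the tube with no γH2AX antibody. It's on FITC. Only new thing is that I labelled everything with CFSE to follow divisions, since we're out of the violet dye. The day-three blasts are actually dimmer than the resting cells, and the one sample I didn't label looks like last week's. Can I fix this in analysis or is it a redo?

It's a redo for γH2AX. You're seeing CFSE, which has essentially the same spectrum as FITC, so compensation can't separate them. The blasts are dimmer because they diluted it by dividing. Today's division profiles may still be usable, especially from the tube without antibody.

1. Keep CFSE and switch to Alexa Fluor 647 γH2AX. If you have spare fixed cells that haven't seen the FITC antibody, stain those and you may avoid new cultures.
2. Titrate CFSE to around 0.5 to 1 µM to limit spillover, particularly into PE. Include single-stain controls and CFSE-labelled cells lacking only γH2AX antibody.
3. If you only have the FITC antibody, use CellTrace Far Red, or drop division tracking and use EdU with a far-red azide to identify cycling cells.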